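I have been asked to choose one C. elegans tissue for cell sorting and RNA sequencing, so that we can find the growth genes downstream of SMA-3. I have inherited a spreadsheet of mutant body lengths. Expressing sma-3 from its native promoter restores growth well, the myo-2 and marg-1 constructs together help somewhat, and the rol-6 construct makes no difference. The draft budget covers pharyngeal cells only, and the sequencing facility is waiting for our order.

The order depends on whether that rol-6 result really excludes the hypodermis, and I don't think it does. Collagen promoters, including rol-6 and dpy-7, can express in the right cells without giving any Smad rescue alone. If I accept the negative, we could miss the hypodermal targets entirely.

Before committing, I will put the same cassette behind elt-3 in the same mutant. Meanwhile, I can inject the two pharyngeal plasmids with and without the existing rol-6 plasmid, which takes no cloning. A seemingly useless construct can bring partial pharyngeal rescue much closer to the native level.

I will establish several lines from fluorescent larvae and measure synchronized adults once all are laying. Each line's percentage gain is 100 × (carrier mean / sibling mean − 1). The advantage of elt-3 is provisional and other groups' findings vary, so these measurements must settle it for our strain.

If elt-3 rescues or rol-6 adds length, I will ask to budget for hypodermis too. Either outcome would support a contribution, though neither would prove a normal requirement.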